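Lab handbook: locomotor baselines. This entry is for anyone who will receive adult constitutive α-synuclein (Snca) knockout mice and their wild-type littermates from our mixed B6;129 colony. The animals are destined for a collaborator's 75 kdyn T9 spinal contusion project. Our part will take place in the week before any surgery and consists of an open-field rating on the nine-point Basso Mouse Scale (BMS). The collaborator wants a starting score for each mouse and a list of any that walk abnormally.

A hasty report would turn matching baselines into a promise of matching recovery. After this contusion, B6;129 knockouts step about two points worse than controls, despite having more surviving axons just above the lesion centre. At that stage, rescoring after the dopamine agonist SKF-81297 can reveal stepping capacity that a poor walker is not using. Our session comes before the injury, when the genotypes score alike, so ordinary scoring is correct.

1. Accustom each mouse to the open field, because a frightened animal may freeze and give you little to rate.
2. Code the cages so that expectations about genotype cannot influence the raters.
3. Have two raters watch each mouse for four minutes, without any drug, since the baseline should describe its everyday gait.
4. Record both hindlimbs and flag abnormal walking, so that an existing fault is not later blamed on surgery.
5. Label the scores as pre-injury values, because they give no warning of the later deficit.

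Send the scores and release the normally walking mice to the collaborator.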